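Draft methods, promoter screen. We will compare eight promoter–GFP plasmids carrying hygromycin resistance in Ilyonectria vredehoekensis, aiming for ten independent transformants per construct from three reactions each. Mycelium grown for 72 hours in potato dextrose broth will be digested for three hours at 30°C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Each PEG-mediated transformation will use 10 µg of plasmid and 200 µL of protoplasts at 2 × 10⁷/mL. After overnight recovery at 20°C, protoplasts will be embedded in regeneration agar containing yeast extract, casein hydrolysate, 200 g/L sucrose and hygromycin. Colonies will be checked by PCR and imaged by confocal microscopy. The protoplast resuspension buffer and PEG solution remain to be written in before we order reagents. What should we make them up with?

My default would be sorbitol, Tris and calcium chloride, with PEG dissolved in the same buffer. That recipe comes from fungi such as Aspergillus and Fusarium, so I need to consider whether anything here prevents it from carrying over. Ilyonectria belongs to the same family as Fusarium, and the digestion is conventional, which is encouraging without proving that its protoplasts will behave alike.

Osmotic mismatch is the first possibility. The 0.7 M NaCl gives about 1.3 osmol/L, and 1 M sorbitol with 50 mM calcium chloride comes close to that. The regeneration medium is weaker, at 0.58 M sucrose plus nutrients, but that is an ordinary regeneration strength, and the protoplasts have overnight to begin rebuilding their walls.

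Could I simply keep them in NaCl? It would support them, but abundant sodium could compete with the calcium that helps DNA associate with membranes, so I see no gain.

What I have not established is that one sugar can replace another during PEG treatment. My case for sorbitol rests on family resemblance and osmotic balance, and neither measures transformation in this fungus. Equally, neither warns me against it.

The warning comes solely from experimental results in Ilyonectria, in which the sugar can decide whether the method is usable. In this species, mannitol gives some thirty times as many transformants as sorbitol at the same molarity, and sucrose does no better than sorbitol. Nobody has established why. At around one transformant per reaction, my default would miss the target of ten per construct, even if the protoplasts looked healthy.

I will therefore order mannitol and make the resuspension buffer with 200 g/L, about 1.1 M, plus 50 mM Tris-HCl at pH 8.0 and 50 mM calcium chloride. I will dissolve PEG 4000 at 40% in that same buffer and leave the regeneration agar as drafted. The mannitol is nearly saturated, so I will warm it into solution and check that it has not crystallised before use. Since my isolate may differ from the few that have been tried, I will run one plasmid first and confirm at least four PCR-positive colonies per reaction before starting the other seven.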